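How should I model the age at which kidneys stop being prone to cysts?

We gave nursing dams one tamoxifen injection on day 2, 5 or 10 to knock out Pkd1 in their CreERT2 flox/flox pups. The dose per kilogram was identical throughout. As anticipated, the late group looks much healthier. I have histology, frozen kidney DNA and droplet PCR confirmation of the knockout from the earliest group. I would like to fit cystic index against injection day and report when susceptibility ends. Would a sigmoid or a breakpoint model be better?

**Best answer:** Neither curve can locate that transition until you know that the groups had comparable deletion. After one maternal injection, measured kidney deletion can be tenfold or more lower in the second week than on day 2. Your healthier animals may simply have fewer mutant cells. The size of this drop is uncertain outside a narrow range of conditions, so establish it in your own DNA.

Assay Pkd1 for every injection day, across several litters, with uninduced controls. For flox/flox mice, percent deletion is 100 × (1 − R/R0), where R compares copies inside and outside the floxed region and R0 is that ratio in wild type. Late samples may be indistinguishable from zero, and retained circles of excised DNA can conceal real deletion.

Confirm all three ages with a calibrated assay across the recombined junction. Size it for 1% or less, adding wells until you reach 100 positive droplets.

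If deletion differs, try lowering the early dose until it matches the late level, then compare cysts with litter included in the model. Otherwise, report that age and deletion are confounded.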